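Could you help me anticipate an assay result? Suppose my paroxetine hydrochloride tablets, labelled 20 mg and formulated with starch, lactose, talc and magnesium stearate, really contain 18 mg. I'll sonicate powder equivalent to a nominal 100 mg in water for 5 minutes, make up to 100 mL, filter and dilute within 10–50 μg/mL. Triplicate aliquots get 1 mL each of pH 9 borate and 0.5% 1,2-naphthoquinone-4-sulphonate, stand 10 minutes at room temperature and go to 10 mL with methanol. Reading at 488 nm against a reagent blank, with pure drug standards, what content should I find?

Your reading at 488 nm comes from the coloured product formed when paroxetine's secondary amine displaces the reagent's sulphonate group, so the first question is whether anything else in the tablet could supply that colour. Starch, lactose, talc and magnesium stearate have no amine groups. Most of the insoluble material is filtered out, and although lactose is a reducing sugar, it is dilute and has only ten minutes at room temperature and pH 9. To hide your shortfall, the excipients would have to contribute about a tenth of the drug's signal, which is unlikely. A drug-free tablet should read essentially the same as the reagent blank.

Incomplete extraction could push the result the other way. However, you are dissolving about 0.9 mg/mL, several times below the hydrochloride's water solubility, and five minutes of sonication should be adequate for finely powdered ordinary tablets. Any loss to the solids or filter is likely to be small. The reagent will not run short either: 1 mL supplies about 19 micromoles, against roughly 0.1 micromole of drug in a 1 mL aliquot, so samples and standards should develop alike.

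The standards do need to be expressed on the same basis as the label. Paroxetine tablets are normally labelled as free base, and 20 mg corresponds to about 22.8 mg of hydrochloride hemihydrate. That difference would be enough to conceal the deficit, but the usual salt conversion removes it.

You should find about 18 mg per tablet, or 90% of label, with a rough analytical uncertainty of a few tenths of a milligram. Your stock will contain about 90 mg in 100 mL, and a dilution intended to be 30 μg/mL should read about 27 μg/mL.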